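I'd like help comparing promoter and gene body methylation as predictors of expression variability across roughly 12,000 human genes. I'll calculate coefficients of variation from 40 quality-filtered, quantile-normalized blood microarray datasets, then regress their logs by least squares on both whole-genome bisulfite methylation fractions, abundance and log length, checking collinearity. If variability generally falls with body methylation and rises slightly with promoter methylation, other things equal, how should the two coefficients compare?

Least squares suits data with reasonably well-behaved errors and no handful of points holding most of the leverage, so let's see whether our genes qualify. Raw coefficients of variation have a long tail, and blood supplies extremes such as sex-linked and interferon-responsive genes. But we are taking logs, methylation fractions are bounded between zero and one, and we have 12,000 points. A few outliers would need enormous residuals to reverse a general trend, which is unlikely here.

Comparing slopes also relies on the predictors having comparable spreads. Promoters are mostly near zero with a methylated minority, while gene bodies are mostly high, so equal slopes need not mean equal importance. That could affect a close ranking, but it cannot change the signs, and our collinearity check will show whether the two effects are separable.

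We should therefore expect a negative gene body coefficient and a positive promoter coefficient, with the promoter's probably smaller in magnitude, given that its effect is slight. We can report both per standard deviation of methylation, with intervals, to compare their strength fairly.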